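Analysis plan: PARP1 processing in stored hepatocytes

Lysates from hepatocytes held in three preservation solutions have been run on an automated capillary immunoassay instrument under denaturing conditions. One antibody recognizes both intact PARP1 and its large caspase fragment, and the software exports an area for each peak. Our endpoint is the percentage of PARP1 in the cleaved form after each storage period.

Peak areas will be calibrated first, because sharing an epitope does not ensure equal signal per molecule. The evidence comes from limited membrane blotting, so any capillary bias must be measured.

We will analyze a purified PARP1 digest by both capillary assay and Coomassie gel, within linear ranges. Each form's approximate factor will equal its peak area divided by its relative molar amount, taken as stain intensity over sequence mass. After verifying the factors in spiked, denatured lysate, we will compute percentages from areas divided by their factors. Absent peaks will remain inconclusive unless spikes demonstrate adequate sensitivity for that fragment.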